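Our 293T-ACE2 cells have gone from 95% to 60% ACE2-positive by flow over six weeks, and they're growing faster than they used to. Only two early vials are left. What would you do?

I'd restart from one early vial and bank it immediately. Faster-growing cells with little or no ACE2 are probably taking over, and the decline is likely to continue.

- First, freeze a few vials of the current culture as insurance and test it for mycoplasma. Check that the selection antibiotic is correct, fresh and actually being added.
- Thaw one early vial without selection, keeping it separate, and add the drug after 48 hours or once the cells recover. Use the supplier's dose, typically 1 to 2 µg/mL puromycin, 5 to 10 µg/mL blasticidin or 100 to 200 µg/mL hygromycin, depending on the construct.
- Confirm ACE2 expression and mycoplasma status, then freeze 10 to 20 master vials within two or three passages. Make a working bank from one of those, leaving the last original untouched.
- Split before confluence, check ACE2 monthly, and replace cultures after 10 to 15 passages or below about 90% positive. Harvest with EDTA for flow, since trypsin can reduce staining.

If the thaw fails, reselect the current cells for one to two weeks before risking the last vial. If they are resistant but still ACE2-negative, or have no marker, sort the positive population or obtain fresh stock. Meanwhile, keep the drifted cells out of assays and review recent reference titers, because ACE2 density affects apparent neutralization.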